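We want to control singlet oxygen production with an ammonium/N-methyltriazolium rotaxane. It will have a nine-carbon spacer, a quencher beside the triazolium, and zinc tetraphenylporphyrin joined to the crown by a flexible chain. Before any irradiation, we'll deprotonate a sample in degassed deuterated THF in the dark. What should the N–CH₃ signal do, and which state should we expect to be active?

The obvious fear is that singlet oxygen will damage the NMR sample, but without light you won't make any.

I'd look harder at where your expectations come from. A picture developed for simpler systems keeps their geometry, even when the new system has forces that they lack. Adult landmarks likewise mislead people recording from young rat cortex: the layers are similarly thick, but different currents dominate, so slow waves reverse sign far deeper than predicted.

For you, the inherited picture is an extended thread with an undecorated ring. It predicts an upfield methyl and stronger quenching after base, and could have you labelling "on" and "off" backwards.

With such a porphyrin, the methyl actually moves around 0.6 ppm downfield. The protonated dication is probably folded, bringing the porphyrin close to the free triazolium and its quencher, and ring movement opens it up. Expect the deprotonated state to be the better singlet oxygen source with your long spacer. Confirm shuttling from the triazolium C–H (about +1.5 ppm) and the ammonium's neighbouring methylenes (about −1.2 ppm), then measure the yield in both states before naming either one "on".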